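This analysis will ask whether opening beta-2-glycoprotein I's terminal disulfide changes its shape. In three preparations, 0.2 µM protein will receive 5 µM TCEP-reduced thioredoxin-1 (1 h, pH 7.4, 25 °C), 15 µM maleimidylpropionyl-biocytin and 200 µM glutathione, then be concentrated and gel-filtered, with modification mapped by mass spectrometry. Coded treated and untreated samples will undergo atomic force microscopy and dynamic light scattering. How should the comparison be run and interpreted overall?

I'll follow one molecule. It spends an hour at mild pH and temperature while thioredoxin opens its exposed Cys288–Cys326 bond. Maleimide then caps the thiols, preventing reclosure during the later waits, and glutathione quenches the excess. That order matters, since glutathione added alongside would consume the label.

Does my molecule actually get capped? It competes with at least 10 µM thioredoxin thiols, up to 25 µM for the human protein, plus any residual TCEP, so 15 µM label is not generous. Uncapped molecules could reclose and dilute the effect. I would remove the TCEP, use the mass spectrometry to estimate occupancy as well as position, and raise the label if needed.

Could it simply unfold? It meets no heat or denaturant, ten other disulfides brace its domains, and two caps add only about 1 kDa to roughly 50 kDa. Wholesale unfolding is therefore unlikely, although the caps could perturb domain V locally. Concentration could create aggregates that dominate light scattering, but gel filtration follows it and should remove them.

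I would proceed, taking the untreated protein through the same handling and measuring fresh monomer fractions at matched concentration, in identical buffer and on identically prepared surfaces. I would compare microscopy shape distributions and hydrodynamic sizes across the three preparations. With substantial, selective capping, concordant shifts support a shape change in the opened, capped protein, though the free-thiol form could differ. A microscopy shift alone could reflect altered flexibility or adsorption, while unchanged light scattering would not exclude a small rearrangement.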